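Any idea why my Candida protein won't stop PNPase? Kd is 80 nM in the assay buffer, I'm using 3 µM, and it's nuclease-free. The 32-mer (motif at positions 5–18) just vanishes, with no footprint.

My best bet is the 14-nucleotide 3′ tail. At 3 µM the RNA should be about 97% bound, but once loaded on a tail, processive PNPase may displace the protein or advance when it briefly lets go. More protein is therefore unlikely to help much.

Some proteins do stall PNPase on tailed RNA, so check by running the 32-mer beside a version ending at position 18 or 19 with a 3′ hydroxyl. Score full-length survival against a no-PNPase lane, expecting no shorter band and perhaps only partial protection. The short RNA with BSA, and a similar nonbinding RNA with your protein, should both be degraded.

I'd also consider these:

- The digestion may outlast the complex. Try your current PNPase level and tenfold and hundredfold dilutions, sampling at 0.5, 2, 5 and 15 minutes, with and without protein. Working at 20 to 25 °C with less salt may also lengthen the pause.
- The footprint may be there but invisible. You need a 5′ or body label, since PNPase removes a 3′ one first. Expect roughly 19 to 28 nucleotides, because a stalled enzyme stops short of the bound motif. Quench straight into formamide and EDTA and load on a 15 to 20% urea gel to avoid precipitation losses.
- Occupancy may be lower than calculated. If the Kd came from another oligo or protein batch, confirm that both RNAs shift completely at the digestion temperature, with phosphate and magnesium present.

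In the time course, a protein-dependent band that appears and then fades means a transient block, so use that window. Slower loss of full-length RNA without a shorter band suggests the protein is hindering loading. Identical decay despite a full shift suggests the protein is simply a poor barrier. A known blocker with its own RNA makes a useful positive control.

To map the boundary, try yeast Dis3 (Rrp44) on the 32-mer, as it may stall where PNPase doesn't, leaving about 21 to 23 nucleotides. You can also test protection from a 5′ to 3′ enzyme such as Terminator or Xrn1, using a 3′ label, a 5′ monophosphate and initially only about 2 nucleotides upstream, checking that free RNA is digested. If you only need the binding site, limited RNase I or T1 footprinting tolerates fast exchange better.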